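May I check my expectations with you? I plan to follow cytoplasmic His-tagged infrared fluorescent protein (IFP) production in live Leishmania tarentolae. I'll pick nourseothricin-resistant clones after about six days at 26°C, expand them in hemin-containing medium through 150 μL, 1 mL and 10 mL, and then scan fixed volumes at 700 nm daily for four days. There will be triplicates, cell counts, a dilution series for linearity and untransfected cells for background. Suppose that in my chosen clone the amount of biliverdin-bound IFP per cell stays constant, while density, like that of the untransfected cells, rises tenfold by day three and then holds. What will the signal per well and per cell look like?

Since you are holding biliverdin-bound IFP per cell constant, chromophore supply and expression changes are already accounted for. What remains is whether your comparisons remove everything else that contributes to the reading.

The first question is whether untransfected cells make a fair blank. They grow at the same rate, so subtracting each day's control removes both the medium's contribution and the autofluorescence that increases with density. They will presumably lack nourseothricin, but it doesn't absorb or fluoresce appreciably at 700 nm. Any other difference in their background would have to be a sizeable fraction of your first day's IFP signal to distort the curve. Cellular autofluorescence is low in this region, so that is unlikely for a clearly positive clone.

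The second is whether a dense, older culture returns as much light per fluorophore as a sparse one. Scattering losses wouldn't cancel on subtraction, because the blank has no IFP light to lose. However, hemin absorbs weakly at 700 nm, the liquid layer is shallow, and the cytoplasmic reporter is largely sheltered from changes in medium pH. I would expect a modest effect at most, and your dilution series will reveal any flattening or detector saturation, provided it reaches the day-three density. Resuspending and scanning after a consistent interval will keep settling comparable.

You should therefore see the background-subtracted signal per well follow cell density, rising about tenfold by day three and holding on day four. Dividing that corrected signal by the number of cells in the well should give an approximately flat line, noisiest at the start. The raw signal will rise somewhat less than tenfold because it includes a fixed contribution from the plate and medium, so subtract before dividing. The rise per well reflects more cells, each carrying the same amount of fluorescent protein.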